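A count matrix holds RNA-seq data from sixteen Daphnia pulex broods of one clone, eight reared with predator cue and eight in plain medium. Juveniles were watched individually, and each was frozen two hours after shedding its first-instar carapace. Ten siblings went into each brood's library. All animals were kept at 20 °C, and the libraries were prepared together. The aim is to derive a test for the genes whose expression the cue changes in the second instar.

A hasty gene list from juvenile Daphnia can mistake a difference in molt progress for a response to cue. Whether that can happen here follows from how the counts arise.

For one gene, write approximately:

`log expected count = log size factor + baseline + b × cue + c × phase`

After normalization, the difference between treatments is:

`b + c × (mean treated phase − mean control phase)`

The second term matters when broods are timed from an earlier event and collected late in an instar. Some have then reached premolt while others trail, and the trailing broods may belong mostly to one treatment. That case calls for measuring the premolt markers kkv and nvd1, comparing within a sub-stage, and including phase in the model.

Here, however, every animal was frozen two hours after its own observed molt. Both groups are postmolt, at the same distance from shedding and far from the next premolt. The phase difference is effectively zero, which leaves b. The ordinary comparison is right:

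1. Treat each brood as one replicate, and retain all libraries that pass routine quality checks.
2. Filter out genes with very few reads, and estimate size factors to account for sequencing depth and composition.
3. Inspect a principal component plot of variance-stabilized counts for failed or mislabeled samples.
4. Estimate dispersions and fit a negative binomial model to the raw counts with `~ treatment`.
5. Test the treatment coefficient, and apply the Benjamini–Hochberg correction at a threshold chosen beforehand, such as 0.05.
6. Report log2 fold changes with their uncertainty, including those of cuticle and protease genes.

Discarding broods to match sub-stages would only lose power, and a phase covariate would spend a degree of freedom on something the collection already controlled. The estimates can be read as the response to cue two hours into the second instar.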